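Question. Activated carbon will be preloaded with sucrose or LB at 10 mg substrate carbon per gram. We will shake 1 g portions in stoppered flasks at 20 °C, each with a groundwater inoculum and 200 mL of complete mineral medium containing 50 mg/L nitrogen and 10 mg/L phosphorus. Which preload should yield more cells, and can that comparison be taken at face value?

Model answer. A fixed volume of simple medium can conceal a capacity, as when retinal cells in fuel-free buffer lose their nitric oxide response to red light. For that to happen, something essential must be lacking. In flasks of bare groundwater, minerals probably run out, making sucrose lose to LB although it wins under sustained flow.

What matters is the total available, whether it arrives gradually or all at once. These flasks start with 10 mg nitrogen and 2 mg phosphorus, about eight times the estimated requirements of 1.2 and 0.26 mg. There is no mineral shortfall. Expect sucrose to lead, run the flasks unchanged, and read the counts as a fair comparison.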